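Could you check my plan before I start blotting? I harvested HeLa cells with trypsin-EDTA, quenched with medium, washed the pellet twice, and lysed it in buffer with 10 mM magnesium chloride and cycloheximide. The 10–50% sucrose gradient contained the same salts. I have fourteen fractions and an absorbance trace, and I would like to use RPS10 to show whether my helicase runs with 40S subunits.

Your only EDTA was outside intact cells and was washed away before lysis, so the ribosomes had magnesium throughout. RPS10 becomes misleading when excess EDTA, around 30 mM, is added to the lysate itself, where it appears to strip the protein from the small subunit. That does not apply to your preparation.

Go ahead with RPS10. Blot it and the helicase across all fourteen fractions beside input, and align the bands with your trace. Expect RPS10 in the 40S, 80S and polysome regions. A helicase peak at 40S would be consistent with small-subunit binding.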